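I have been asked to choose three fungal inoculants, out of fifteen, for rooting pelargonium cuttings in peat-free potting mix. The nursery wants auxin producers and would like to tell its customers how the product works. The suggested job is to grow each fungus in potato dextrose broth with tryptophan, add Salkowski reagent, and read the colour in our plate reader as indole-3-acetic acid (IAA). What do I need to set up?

My first concern is that the cuttings will never sit in that broth. Some Trichoderma strains yield IAA there but none detectable in dilute liquid plant medium, even when fed tryptophan, and they still stimulate Arabidopsis lateral roots on the agar version. I don't know whether our fungi behave like that in potting mix, so I need to look.

I'll grow each in a sterile water extract of the mix as well as in broth, with and without tryptophan. The extract only approximates a pot, but it is closer. I'll keep the broth because a lean medium alone could hide capable producers.

One absorbance value won't distinguish IAA from other reacting compounds. I'll run extracts on thin-layer plates, checking position, colour and dependence on tryptophan, then test them on auxin reporter seedlings. Unless I can recover IAA spiked into the mix extract, its negatives mean nothing.

I'll choose the three by how well inoculated cuttings root against untreated ones. Auxin stays out of the sales leaflet while we measure IAA in the planted mix by mass spectrometry.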